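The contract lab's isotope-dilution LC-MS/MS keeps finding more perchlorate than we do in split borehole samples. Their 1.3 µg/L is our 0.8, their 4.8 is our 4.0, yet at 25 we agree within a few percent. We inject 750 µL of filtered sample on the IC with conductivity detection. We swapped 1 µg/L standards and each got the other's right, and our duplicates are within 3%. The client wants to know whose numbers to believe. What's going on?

Believe the contract lab's numbers for now. Your shortfall is nearly constant at 0.5 to 0.8 µg/L, which is only 2 to 3% at 25. The swapped standards clear both calibrations in clean water, but neither they nor your duplicates test for matrix bias.

Most likely you are losing a slice of the peak to the sample matrix. At 750 µL, even ordinary drinking-water levels of sulfate, chloride and bicarbonate can leave a long tail under perchlorate and broaden it, so the integrator clips its edges. Small peaks and large injections suffer most. Isotope dilution largely corrects the contract lab's matrix effects. Not every IC system shows this loss, so check yours. Overlay a low sample on a matching standard, inspect the baseline, and see whether the gap grows with sample conductivity.

The quickest decisive test is to make a perchlorate-free mimic of your borehole water's major anions and run it unspiked and at 1, 5 and 25 µg/L, alongside clean standards. A similar shortfall confirms the cause. Ordinary spike recovery and standard addition can mislead here, because a fixed loss cancels when you subtract the unspiked result.

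If confirmed, try halving the injection if you can spare the signal, aiming for 85 to 115% recovery at 1 µg/L. Otherwise try better baseline settings and matrix-matched calibration, then Ba/Ag/H cartridges to reduce the matrix. Add calcium chloride if sample calcium is low or unknown, since the barium resin needs it. Take a blank and a 1 µg/L matrix standard through the cartridges too, as some loss can remain.

If the mimic reads correctly, check for loss on your filter by comparing filtered and unfiltered standard, especially if it is nylon. Changing to PES and discarding the first few millilitres should fix that. Less likely, their results are high through contamination or a sulfate interference at m/z 99. Send them a field blank and the unspiked mimic blind, and ask for their chlorine isotope ratios on the disputed samples.

Tell the client that the methods agree at higher levels, but yours appears to read low near the reporting limit, so earlier results just under a limit may be exceedances and need confirming. Use LC-MS/MS for anything below about 5 µg/L or near a decision limit until your fix is verified, and don't apply a correction from three pairs.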